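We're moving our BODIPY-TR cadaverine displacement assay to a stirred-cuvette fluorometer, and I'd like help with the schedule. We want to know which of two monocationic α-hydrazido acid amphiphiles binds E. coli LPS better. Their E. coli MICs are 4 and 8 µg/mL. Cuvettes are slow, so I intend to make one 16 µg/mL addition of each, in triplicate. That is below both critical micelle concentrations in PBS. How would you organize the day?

Spend your cuvettes on a dose series. With such amphiphiles, fluorescence peaks near the MIC and then declines, even below the critical micelle concentration. Analogues decline unequally, so 16 µg/mL could pick the wrong winner.

Titrate each from one eighth to four times its MIC, with and without LPS. If the signal declines without LPS too, lower the doses or change assays. If time won't allow this, first try 0.5, 1, 2 and 4 µg/mL for the more potent compound and double those for the other. Compare them at equal molar concentrations below both peaks.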